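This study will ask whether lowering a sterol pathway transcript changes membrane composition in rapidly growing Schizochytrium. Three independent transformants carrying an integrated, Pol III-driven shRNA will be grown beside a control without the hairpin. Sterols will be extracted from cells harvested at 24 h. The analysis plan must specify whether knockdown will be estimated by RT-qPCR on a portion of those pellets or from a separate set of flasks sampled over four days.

Knockdown will be estimated from the sterol pellets. Later sampling is needed when an early reading must stand for an older culture, because shRNA silencing in Schizochytrium can weaken during a run. Here, RNA and sterols come from the same cells at 24 h, so later changes cannot affect the conclusion. Target mRNA will be normalized to a validated reference gene, divided by the corresponding value for the 24 h control, and subtracted from one. We will report this single value for each transformant, without adjustment, and omit the four-day flasks.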